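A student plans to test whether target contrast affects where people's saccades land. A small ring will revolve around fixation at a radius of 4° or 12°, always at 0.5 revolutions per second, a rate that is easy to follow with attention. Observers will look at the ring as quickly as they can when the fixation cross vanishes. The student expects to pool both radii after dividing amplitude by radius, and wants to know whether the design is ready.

The shared revolution rate conceals a threefold difference in linear speed: 2πRf is about 13°/s on the inner orbit and 38°/s on the outer one.

**1. Why is easy tracking not enough to justify this design?**

Saccades to revolving targets fall short well below the attentional limit of about 2 rev/s. At 12°, the planned rate costs about a quarter of the amplitude, and 2 rev/s would cost nearly half. Undershoot appears to follow linear speed, although revolution rate plus radius accounts for it almost as well. Pooling would therefore mix different gains (amplitude divided by radius).

**2. How should the speeds be chosen?**

Pick the lowest tolerable gain, g, and calculate a first ceiling from v = −100 ln[(g − 0.39)/0.56]. For g = 0.85, this is about 20°/s. Convert with f = v/(2πR), giving 0.8 rev/s at 4° and 0.26 rev/s at 12°.

Pilot speeds around the ceiling at both radii, matched once for linear speed and once for revolution rate. Retain a single ceiling if gain is acceptable and agrees at matched linear speed. Otherwise, set a ceiling for each radius.

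Interleave stationary trials to obtain every observer's baseline gain and peak velocity. Blank the ring at saccade onset to limit adaptation, and keep short saccades, because excluding them would hide the undershoot.

**3. Does acceptable gain mean that the landing points are accurate?**

No, because the ceiling safeguards amplitude alone. At 12° and up to 0.5 rev/s, saccades point to where the target was about 80 ms before they began. Direction scatter there is roughly √[6.5² + (360f × 0.087)²] degrees of polar angle. At 0.26 rev/s, that means a lag near 7.5° and scatter near 10°, which would call for further slowing if too large for the contrast question.

The student should replace the common rate with a piloted ceiling near 20°/s and test contrast effects on amplitude and direction separately.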